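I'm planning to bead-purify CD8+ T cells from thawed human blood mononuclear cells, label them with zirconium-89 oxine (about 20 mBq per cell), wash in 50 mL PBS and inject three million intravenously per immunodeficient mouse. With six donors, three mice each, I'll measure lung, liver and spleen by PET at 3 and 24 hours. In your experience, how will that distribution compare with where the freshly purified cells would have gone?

PET locates zirconium, whether or not it remains in healthy T cells. If the result proved misleading despite good viability and label retention at injection, the likeliest hidden step would be delayed injury from labelling, with dying cells cleared to the liver and spleen and mistaken for homing.

Lymphocytes are radiosensitive, so this deserves sizing. At 20 mBq, each cell experiences roughly 1,500 decays in a day, with most emitted energy escaping it. That is a modest labelling level. Some late apoptosis is plausible, but rearranging the organ pattern would require a large fraction to die within 24 hours, which is unlikely. Thawing stress is shared with the freshly purified comparison cells, and a prompt PBS wash adds little.

Label leakage is the other possibility. Oxine delivers zirconium to intracellular binding sites, and most should remain there for a day. Released label tends to accumulate in bone, so it should slightly lower organ signals and be recognisable.

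The distribution should therefore broadly match that of the freshly purified cells, with early lung retention already declining at 3 hours, and predominantly liver and spleen signal by 24 hours. Agreement should be closest at 3 hours, and roughly 60 kBq per mouse calls for adequately long scans.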